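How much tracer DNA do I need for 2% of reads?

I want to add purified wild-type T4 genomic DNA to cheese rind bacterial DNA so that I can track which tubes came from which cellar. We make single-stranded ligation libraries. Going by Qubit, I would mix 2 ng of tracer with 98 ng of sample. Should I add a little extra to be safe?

Cut the tracer to about 0.7 ng by Qubit. The dye seems to miss around two thirds of T4 DNA, probably because its cytosines are hydroxymethylated and glucosylated. Your chemistry recovers that DNA quite well, so 2 ng would yield roughly 4 to 7% of reads. It takes multiple displacement amplification to make it nearly vanish.

The threefold figure is thinly supported, so check your tube. Using stocks free of RNA and nucleotides, divide T4's absorbance-to-Qubit ratio by that of ordinary DNA, then divide your intended dose by the answer.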